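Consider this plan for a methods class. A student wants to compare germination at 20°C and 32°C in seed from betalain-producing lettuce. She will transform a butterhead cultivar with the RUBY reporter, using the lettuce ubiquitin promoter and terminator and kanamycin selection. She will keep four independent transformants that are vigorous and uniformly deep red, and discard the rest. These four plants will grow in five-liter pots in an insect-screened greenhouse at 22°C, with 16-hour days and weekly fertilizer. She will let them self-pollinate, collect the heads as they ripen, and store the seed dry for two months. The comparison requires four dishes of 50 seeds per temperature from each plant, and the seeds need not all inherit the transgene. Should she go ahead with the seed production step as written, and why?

How much seed does she need? Four dishes × 50 seeds × two temperatures is 400 seeds per plant. A healthy lettuce usually gives thousands, so only a severe loss of fertility would matter.

Could the greenhouse cause that? Lettuce pollinates itself, so insect screens are harmless, and long days at 22°C in five-liter pots should support flowering. Segregation is no obstacle because the seeds need not all carry the transgene.

Is the reddest plant necessarily the best parent? Here I hesitate. RUBY makes betalain from tyrosine, which the plant also needs for proteins and other metabolites. A ubiquitin promoter should keep that diversion running in anthers, ovules and developing seeds. By keeping only uniformly deep red plants, she selects for heavy pigment production, and potentially for poor pollen or seed set.

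Doesn't their vigor rule that out? It shows that the leaves can bear the cost, but she chooses the plants before their reproductive tissues have been tested. A thriving rosette can still produce empty heads.

Don't four independent transformants protect her? They protect against an unlucky insertion or a tissue culture defect. However, all four are chosen for the same trait, so they could fail together. Even seeds lacking the transgene depend on the red mother's flowers and nutrient supply.

Would paler plants spoil the comparison? She needs betalain-producing parents, and moderately red ones qualify. Each plant's seed is tested at both temperatures, so the parents need not match in color. Keeping them costs bench space, whereas replacing them after a failure costs months.

Should she go ahead as written, then? I would keep the growing conditions but change the selection. I expect the deepest red plants to be at real risk of falling short of 400 good seeds, although that is an inference and I cannot say it is more likely than not. I am confident that discarding the alternatives is premature. She should grow several lighter red transformants alongside the four, and choose her final parents only after counting filled seed.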